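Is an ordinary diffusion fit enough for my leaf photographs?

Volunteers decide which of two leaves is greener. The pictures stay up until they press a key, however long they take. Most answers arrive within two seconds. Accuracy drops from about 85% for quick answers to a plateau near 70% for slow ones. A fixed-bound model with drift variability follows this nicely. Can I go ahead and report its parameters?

Yes. A plateau would deserve a second look if volunteers had learned a response window that pressed on their natural timing. Even an unpenalized one can make people accept dwindling evidence, giving few omissions and near-chance accuracy at the limit, though results on that are mixed.

Your pictures wait for the keypress, so there is no deadline to anticipate. Drift variability explains your curve in the usual way, with weaker-drift trials being slower and less accurate. Check predicted response time quantiles and slow-trial accuracy against each volunteer's data, then report the fixed-bound fit.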